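When does better replication merely sharpen the wrong number?

Ordinary antibody assays for the blood protein ANGPTL3 count both its active three-chain form and its apparently inactive single chains. Since single chains seem to predominate in serum, the assay overstates the active pool, however many wells are run.

Rehydration scored as drink minus urine treats water lost in stool as retained. Concentrated milk drinks can be poorly absorbed, so they are flattered, and extra volunteers will not correct that. In each case, something unwanted is included in the total at every repeat.

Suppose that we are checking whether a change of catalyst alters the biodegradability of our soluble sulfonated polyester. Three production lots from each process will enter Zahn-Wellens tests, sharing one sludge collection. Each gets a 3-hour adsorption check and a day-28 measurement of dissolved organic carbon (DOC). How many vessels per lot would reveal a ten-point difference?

First ask what those ten points would contain. A quantity found by subtraction absorbs every loss that is not measured separately. Mineralised carbon corresponds to the active protein or retained water, while fragments that probably cling to sludge correspond to the single chains or stool. Biodegradation could be overstated in both products, concealing a real deterioration. Unlike stool, sorbed fragments are awkward to collect, so measure the wanted process directly.

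Passing the 3-hour check does not rule out later sorption. Evidence for the resulting error is sparse and gives no correction factor, so base replication on oxygen uptake.

1. Pilot each lot in triplicate sealed bottles with pressure sensors and CO₂ traps, alongside blanks, reference and toxicity controls.
2. Use 100–500 mg/L solids, at 2.5–4 mg per mg test carbon.
3. Record oxygen uptake for 28 days, with initial and final DOC from the same bottles.
4. Express blank-corrected uptake as a percentage of theoretical demand, and use its variation between bottles and lots to size the comparison.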